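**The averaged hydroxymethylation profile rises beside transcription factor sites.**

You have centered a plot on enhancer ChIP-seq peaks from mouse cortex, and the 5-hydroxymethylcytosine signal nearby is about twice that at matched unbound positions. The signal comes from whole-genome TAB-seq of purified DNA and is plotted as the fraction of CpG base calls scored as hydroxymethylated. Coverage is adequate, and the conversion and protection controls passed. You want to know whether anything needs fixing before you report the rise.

Accessible sites can yield extra DNA when chromatin is fragmented, so profiles built from ChIP read counts can rise without any extra occupancy. Those profiles need comparison with matched input. Here, however, ChIP supplied only the coordinates. Your signal is a fraction of base calls from purified DNA, and recovering more molecules would raise its numerator and denominator together.

Nothing needs fixing on that account. In each bin, divide hydroxymethylated calls by total CpG calls, apply your usual conversion corrections, and compare enhancers with controls across replicates. Report a reproducible rise as higher hydroxymethylation.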